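When does seeing a marker entitle me to say that its source is there? I have been reading about roots in which a red reporter protein, meant to stay within an internal compartment, partly remains free, for uncertain reasons. It passes into nearby cells, which then seem to express a gene that they may never have used.

I also read that natural killer cells come away from contact with activated T cells wearing CD3, and probably acquire CD4 that way too. Sorting by those markers throws them out as T cells. In both fields the marker has a history of its own, which the observer overlooks.

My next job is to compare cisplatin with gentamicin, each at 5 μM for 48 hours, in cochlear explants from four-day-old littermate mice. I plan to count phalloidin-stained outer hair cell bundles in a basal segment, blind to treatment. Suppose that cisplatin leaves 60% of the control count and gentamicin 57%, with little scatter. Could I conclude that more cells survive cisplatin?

My bundle is the red protein or the CD3, and the cell body is the source that I would be taking on trust. The bundle needn't travel to mislead me. It need only last longer than the body. Both counts could then be high, and if the drugs leave different numbers of remnants, the gap could be spurious.

They do differ, though no analogy could have told me so. Cisplatin decapitates roughly 7% of cells and gentamicin roughly 2%, enough to account for my gap. I could claim only that more bundles remained. Those rates are too approximate to use as corrections. Bundles would do for gentamicin alone, but this comparison needs one rule throughout. I will add myosin VIIa staining to every group, follow each bundle down through the confocal planes, and count it only if I reach its cell body.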